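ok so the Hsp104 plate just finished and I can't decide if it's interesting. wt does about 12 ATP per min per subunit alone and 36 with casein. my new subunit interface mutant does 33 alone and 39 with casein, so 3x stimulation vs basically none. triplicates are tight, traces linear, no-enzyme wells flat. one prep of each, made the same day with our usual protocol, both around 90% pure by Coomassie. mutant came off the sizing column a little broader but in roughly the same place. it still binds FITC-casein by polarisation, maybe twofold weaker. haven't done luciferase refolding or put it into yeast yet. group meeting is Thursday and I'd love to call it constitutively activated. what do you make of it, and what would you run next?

It could well be interesting, but for Thursday I'd say "elevated basal ATPase with little further casein stimulation, one prep". My best bet is real loss of regulation, since the mutant idles at about the stimulated wild-type rate. "Constitutively activated" implies that it does more useful work, though, and an interface mutant could just as easily be burning ATP uncoupled from threading.

Luciferase refolding separates those, so run that first. Try about 50 nM urea-denatured aggregates, 1 µM Hsp104 hexamer and 5 mM ATP with regeneration, for 60 to 90 minutes at 25 °C. Test both proteins with and without roughly 1 µM each of Hsp70 and Hsp40. Refolding without Hsp70, where wild type does almost nothing, would be good evidence for activation. Poor refolding even with the chaperones points to uncoupling or lost Hsp70 cooperation, while normal refolding suggests mainly an ATPase phenotype.

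The main dull explanation is a contaminating ATPase, which 90% purity leaves room for. Repeat the plate with 3 to 5 mM guanidinium chloride, which partially inhibits Hsp104 but should spare most contaminants. Similar inhibition of both proteins would be reassuring. If the mutant resists, the decisive control is your mutation in a double Walker B background. Start a second prep of each now, and assay across the sizing fractions to see whether activity tracks the Hsp104 band.

On that repeat plate, titrate casein to about ten times your current concentration, because weaker binding could hide some stimulation. Vary the enzyme over a tenfold range too, as the broader peak hints at altered assembly, which would shift how the rate per subunit depends on concentration. If the assay is NADH-coupled, this also checks that rates of 33 to 39 aren't simply its ceiling.

For the second preps, split both pellets and purify with and without 1 mM ADP throughout, matching final ADP in the assay. Nucleotide during purification can shift an AAA-ATPase mutant's basal rate and stimulation, even with ATP added later. That may not hold for Hsp104, but a phenotype seen both ways is more safely blamed on the mutation.

Yeast can wait until after the meeting. Then test thermotolerance in the deletion strain and growth at 37 °C, where overexpressed potentiated variants are often toxic. On the slide, show absolute rates, since fold stimulation alone makes the mutant look defective.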